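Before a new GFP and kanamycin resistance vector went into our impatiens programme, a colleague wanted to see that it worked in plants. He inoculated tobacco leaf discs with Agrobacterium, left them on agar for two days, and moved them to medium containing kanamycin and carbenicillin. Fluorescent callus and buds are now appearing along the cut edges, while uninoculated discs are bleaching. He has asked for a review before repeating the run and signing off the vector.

Repeat the run with the same two-day co-culture. The schedule fits the material, and both markers are behaving as they should.

Duration would be my first objection if the explants were Impatiens walleriana bud clusters. In that tissue, two or three days yields so little expression that a sound vector can look defective. Those clusters need six or seven days with the bacteria, on almost dry filter paper without agar so that they are not overgrown.

These explants, however, are tobacco leaf discs, which transform readily in two or three days. Their fluorescent edges show that DNA was delivered, and the bleaching controls show that selection is working. Several more days on agar would mainly make the bacteria harder to clear.

He can approve the vector once the repeat agrees. If he wants to keep any tobacco lines, he should root them, look for even fluorescence and verify integration, counting one event per disc. His approval should cover the vector alone, since the impatiens work will need its own timetable.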